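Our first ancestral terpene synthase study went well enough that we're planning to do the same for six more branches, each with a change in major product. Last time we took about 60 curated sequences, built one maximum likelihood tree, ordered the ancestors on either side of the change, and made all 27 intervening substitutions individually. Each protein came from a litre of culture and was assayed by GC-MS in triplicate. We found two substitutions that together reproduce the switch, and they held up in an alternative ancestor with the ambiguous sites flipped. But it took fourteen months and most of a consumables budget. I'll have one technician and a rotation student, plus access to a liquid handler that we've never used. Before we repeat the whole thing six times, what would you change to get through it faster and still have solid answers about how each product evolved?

The biggest saving is to stop making every substitution individually. Reconstruct all six branches from one tree with every usable homologue, including transcriptomes and early-branching species. Sparse sampling can merge later convergent gains into one early change that still passes mutagenesis and alternative ancestor tests, so check that candidates, including your first two, stay on their branches as sequences are added.

Confirm each ancestral pair's products. Then swap the active site and second shell differences as a block in both directions, dissecting only blocks that switch product. If none does, add more distant groups.

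Replace litre preps with 2 to 5 mL deep-well cultures, nickel beads and vial assays under a hexane overlay, validated against your known switch. Screen once by GC-MS, since product ratios tolerate variable yield, and return to larger cultures for weak enzymes.

Keep triplicates, kinetics and alternative ancestors for the final sets. Have the technician pilot two branches and the student take one. Multichannel pipettes will do, so only learn the robot if pipetting becomes the bottleneck.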